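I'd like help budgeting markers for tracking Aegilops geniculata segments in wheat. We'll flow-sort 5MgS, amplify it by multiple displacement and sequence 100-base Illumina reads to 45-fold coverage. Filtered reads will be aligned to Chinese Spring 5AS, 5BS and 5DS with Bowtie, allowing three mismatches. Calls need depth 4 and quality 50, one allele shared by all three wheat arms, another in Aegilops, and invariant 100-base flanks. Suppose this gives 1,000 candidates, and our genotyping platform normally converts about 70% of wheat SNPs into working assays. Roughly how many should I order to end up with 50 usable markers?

Let's start with 50 divided by 0.7, which is about 72 assays, and ask whether anything makes these candidates worse than ordinary wheat SNPs.

First we have false calls. Multiple displacement amplification gives uneven coverage, but its polymerase proofreads, and sorted material normally supplies many template copies. Uneven coverage therefore mostly costs us candidates. Even at depth four, a sequencing error would have to recur at the same base and pass the quality filter, and many sites will be much deeper. Meanwhile, real differences between Aegilops and wheat are plentiful, so they should greatly outnumber errors.

Then we have misalignment. Three mismatches in 100 bases restricts us to conserved sequence, and requiring agreement among all three wheat arms with invariant flanks removes most messy alignments. Some paralogues will survive, but to pull conversion from 70% down to 50%, nearly three in ten candidates would have to be false on top of the usual failures. That is unlikely after these filters.

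Finally, the primers will probably amplify all three wheat copies, so the alien allele may be only a quarter of the signal in a disomic addition, and less with a single copy. That compresses the clusters, but homoeologous background is already a routine cause of failure in wheat assays. Here we also have a uniform wheat allele and clean primer sites, which work in our favour.

So we can budget on about 70% conversion, and perhaps do better. Ordering 72 gives us roughly 50 on average, while 80 gives about 56 and a better than 90% chance of reaching the target at that rate. We should order about 80 to 85, spread along the arm, and check them on the Aegilops donor, the recipient wheat and a line carrying 5MgS.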